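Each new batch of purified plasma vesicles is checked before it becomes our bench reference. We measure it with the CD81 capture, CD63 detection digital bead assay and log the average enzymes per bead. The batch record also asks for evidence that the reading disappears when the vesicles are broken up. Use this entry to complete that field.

1. Prepare matched aliquots without Tween-20. It can nearly triple the reading, probably by making extra fragments bearing both markers.
2. Sonicate one, chilled, for about 20 minutes, because brief treatment may leave the markers together.
3. Read equal inputs and a blank. Log (sonicated − blank)/(untreated − blank), which removes background and should approach zero.
4. Initially, compare 0, 5, 10, 20 and 30 minutes, since supporting data are few and sonicators vary. Keep the shortest time that plateaus near blank.
5. If possible, measure each antigen separately, because protein damage also erases signal.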